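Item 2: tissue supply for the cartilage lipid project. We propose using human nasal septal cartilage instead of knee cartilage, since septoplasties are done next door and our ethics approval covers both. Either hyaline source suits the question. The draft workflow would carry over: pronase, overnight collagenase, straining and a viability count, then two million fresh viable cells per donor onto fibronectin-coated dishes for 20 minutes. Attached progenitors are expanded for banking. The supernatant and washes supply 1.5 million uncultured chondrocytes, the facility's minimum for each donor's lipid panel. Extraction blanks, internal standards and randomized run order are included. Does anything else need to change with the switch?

Recovering 1.5 million cells from two million requires at least 75 percent to come back in the supernatant and washes. Attachment and handling losses together can therefore take only 500,000 cells. That allowance is plausible for knee cartilage, where a brief exposure to fibronectin is expected to capture a small minority.

The fraction captured is a property of the cells, however, and need not carry over between tissues. Septal chondrocytes differ from articular ones in developmental origin and proliferative behavior, and a larger share may be progenitor-like or rapidly adherent, though results on this are mixed across labs. If 40 percent attached, for example, only 1.2 million would remain before any washing loss. The banking step would look successful while the donor missed the lipid panel minimum. Expanded cells could not fill the gap, because culture alters lipid composition and the panel calls for uncultured material.

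Other concerns are less pressing. Ethics approval and scientific suitability are settled, and collection next door favors viability. Pronase followed by collagenase is appropriate for either hyaline matrix. Septoplasty specimens vary in size, but the existing viability count will reveal an inadequate digest before plating. That count comes too early to reveal losses to fibronectin, and the blanks, internal standards and randomized order protect the measurement without helping cell supply.

Reserving the lipid sample before plating would secure the number, but it would leave the progenitors in that sample and so change the population being analyzed. It is better to measure the split before redesigning it, which takes only an additional count on a few specimens.

Make the switch, but first run two or three septal digests through the 20-minute adhesion step and count the viable cells in the pooled supernatant and washes. If recovery is comfortably above 75 percent, retain the workflow. If it is not, raise the input and dish area to suit the lowest recovery observed, allowing somewhat over three million cells at 50 percent recovery, and make that input the minimum yield for including a donor.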